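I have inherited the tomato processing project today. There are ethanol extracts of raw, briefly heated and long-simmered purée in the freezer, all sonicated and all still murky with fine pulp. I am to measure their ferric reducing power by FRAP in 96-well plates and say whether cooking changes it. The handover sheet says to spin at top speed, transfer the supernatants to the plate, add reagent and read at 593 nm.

That spin worries me. Pulp can retain reactive material despite sonication, and cooking may change how much. I could lose a tenth to a third of the response, unevenly across treatments, while getting beautifully tight replicates. The pulp needs to meet the reagent before I remove it.

I will resuspend each extract before pipetting and run the full reaction in a separate plate. Then I will pass the mixtures through a 0.22 μm nylon filter plate and promptly read equal volumes, keeping reaction times matched. Standards and reagent blanks will follow the same route. My result is dilution factor × (blank-corrected absorbance − intercept) / slope.

The evidence for this is narrow and may not carry over to tomato, so I will split extracts from each treatment and calculate the percentage shortfall as 100 × (1 − spun-first result / filtered-last result). I also need filtered sample blanks without colour reagent, two dilutions that agree, and reacted standards read with and without filtration to reveal dye binding.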